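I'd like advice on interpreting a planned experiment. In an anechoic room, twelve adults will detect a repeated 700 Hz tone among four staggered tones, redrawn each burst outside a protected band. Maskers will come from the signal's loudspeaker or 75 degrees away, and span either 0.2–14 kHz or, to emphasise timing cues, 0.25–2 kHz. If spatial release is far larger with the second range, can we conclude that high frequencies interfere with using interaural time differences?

Reflections are the common objection to loudspeaker work, but your anechoic room takes care of them.

My concern is that the manipulation meant to isolate a cue also brings every distractor closer to the target. With only a few unpredictable distractors, that can turn an easy task into a hard one, probably because the target becomes confusable with its neighbours. Any aid will then have more difficulty to remove.

Your aid is separation. With the broad range, many listeners will already be near their quiet thresholds, so moving the masker can hardly help. With the narrow range, they may have tens of decibels to recover. You could credit better use of timing cues for a difference created by the baselines.

So no, that result wouldn't establish interference. Confining this kind of masker to about three octaves around the signal can raise thresholds by roughly 20 dB, despite the same protected band, where density suggests only a few. Interleave the ranges within listeners, and express all thresholds relative to quiet. Add a reference with four tones within a third of an octave of 700 Hz, matched in level and timing, and expect narrow co-located thresholds near it. Calculate release as co-located minus separated threshold within each range. Then inspect individuals, and interpret a small broadband release only in those who had substantial masking to lose.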